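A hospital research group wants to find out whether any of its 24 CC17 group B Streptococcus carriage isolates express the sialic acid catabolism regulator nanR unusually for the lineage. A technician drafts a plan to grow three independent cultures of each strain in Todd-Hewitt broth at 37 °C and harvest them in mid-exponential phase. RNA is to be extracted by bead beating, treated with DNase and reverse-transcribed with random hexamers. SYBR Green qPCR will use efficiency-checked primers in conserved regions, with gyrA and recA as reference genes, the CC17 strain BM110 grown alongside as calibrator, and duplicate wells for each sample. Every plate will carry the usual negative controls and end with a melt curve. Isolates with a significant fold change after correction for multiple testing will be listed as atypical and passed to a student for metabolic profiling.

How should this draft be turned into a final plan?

The bench work is unlikely to be the weak point. A few millilitres of mid-exponential culture contain around a billion cells, so even a transcript present once per hundred cells should be measurable. Conserved primer sites and two reference genes make amplification or loading artefacts unlikely, and duplicate wells suffice because cultures usually vary more than wells. Glucose in Todd-Hewitt broth may dampen sialic acid catabolism, but that only limits the conclusion to expression in this medium.

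The larger risk lies in what counts as atypical. If replicate cultures scatter by about 0.3 cycles, the difference between two means of three has a standard error near 0.25 cycles. With variance pooled across strains, a difference of roughly 0.8 cycles, or 1.7-fold, could survive correction. Ordinary CC17 isolates might easily differ by that much, although their true spread is unknown. Significance would then show that an isolate differs reproducibly from BM110, without showing that it is unusual for the lineage.

BM110 itself need not be central, either. If it sits just twofold above the typical carriage isolate, much of the panel could be listed, while an isolate expressing three times the typical level could pass as normal. The student would then spend weeks profiling ordinary strains. Fortunately, the 24 isolates provide their own estimate of the lineage's centre and spread at no extra cost.

The final plan should keep the laboratory protocol, with BM110 linking the plates, and replace the selection rule. Each isolate's mean normalised Cq should be compared with the panel median, and the isolate listed only if it lies more than three robust standard deviations away, estimated from the median absolute deviation of the isolate means, and differs at least twofold, with all three cultures agreeing in direction. An empty list would be a legitimate answer.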